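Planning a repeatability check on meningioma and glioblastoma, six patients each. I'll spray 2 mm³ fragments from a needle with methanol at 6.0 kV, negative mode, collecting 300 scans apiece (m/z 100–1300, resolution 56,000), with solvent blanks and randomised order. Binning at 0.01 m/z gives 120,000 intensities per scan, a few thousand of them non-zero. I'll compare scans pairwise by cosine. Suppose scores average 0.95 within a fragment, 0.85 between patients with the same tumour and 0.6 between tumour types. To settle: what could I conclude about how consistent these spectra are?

Cosine treats each scan as a vector and compares directions, so it ignores overall signal strength and responds to relative peak heights, especially the largest. Pearson's correlation does the same after subtracting each scan's mean. Could skipping that subtraction inflate my scores? It would if the spectra shared a substantial baseline, but these vectors are almost entirely zeros. With roughly 3,000 of 120,000 bins occupied, the mean accounts for at most 2.5% of a vector's squared length, and less when a few peaks dominate. Centring would lower 0.6 to about 0.59 at worst and move the higher scores even less, which is negligible beside the gaps between them.

I could conclude that the spectra are highly repeatable from scan to scan within a fragment (0.95), somewhat more variable between patients with the same tumour (0.85), and clearly different between tumour types (0.6). The 0.85 includes both patient and fragment-to-fragment variation. In these twelve patients, the dominant spectral profile is consistent enough that the difference between meningioma and glioblastoma stands well above scan noise.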